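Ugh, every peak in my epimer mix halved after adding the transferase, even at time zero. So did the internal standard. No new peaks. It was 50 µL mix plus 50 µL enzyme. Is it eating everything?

Almost certainly not. Adding 50 µL of enzyme to 50 µL of mix is a twofold dilution, so every peak should halve. The internal standard halving too, and the drop being there at time zero, both confirm it.

Divide each peak area by the internal standard area and compare those ratios across your time points. For a matched control, run 50 µL of mix plus 50 µL of enzyme storage buffer, which should give the same halved peaks.

If the ratios stay flat and nothing new appears later, you have no detectable turnover yet. Check that the acceptor is present, along with any metal the enzyme needs, and remember that these were diluted too if they were in the mix. EDTA in the enzyme buffer can also remove the metal. Then try a known good donor and acceptor, sampling at zero, one hour and overnight. If the donors are UDP sugars, look for released UDP, since the glycosylated product may be invisible to your detector.

Next time, calculate concentrations for the final 100 µL, either by making the mix at twice the strength or by adding 5 to 10 µL of more concentrated enzyme.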